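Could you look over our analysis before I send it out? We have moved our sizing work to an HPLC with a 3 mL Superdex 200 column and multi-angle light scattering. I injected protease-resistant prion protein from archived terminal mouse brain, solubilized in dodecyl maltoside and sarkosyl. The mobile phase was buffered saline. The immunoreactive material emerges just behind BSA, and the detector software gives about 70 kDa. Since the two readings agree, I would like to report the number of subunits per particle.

Hold off on counting subunits, because detergent could explain both readings. Large prions apparently stick to the matrix until the sample's micelles, about 70 kDa, release them. Those micelles can also dominate scattering, on an HPLC as on any other system.

Your deciding experiment is sedimentation. Run the load and peak on sucrose velocity gradients beside monomer and size standards, including one gradient with detergent. Match sample density to the top layer to prevent reaggregation at the interface. Small oligomers will stay near the top.

Meanwhile, inject detergent alone at the sample's concentration. If the scattering peak returns, do not assign its mass to protein. Then rerun the sample with both detergents in the mobile phase, where earlier elution suggests adsorption.

If the methods conflict, report the sedimentation bound with source, stage and standards. Terminal-brain material like yours is probably hundreds of kilodaltons to megadaltons, although small oligomers can predominate in early infection or after in vitro amplification. Findings are mixed across labs, so let your own gradients decide.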